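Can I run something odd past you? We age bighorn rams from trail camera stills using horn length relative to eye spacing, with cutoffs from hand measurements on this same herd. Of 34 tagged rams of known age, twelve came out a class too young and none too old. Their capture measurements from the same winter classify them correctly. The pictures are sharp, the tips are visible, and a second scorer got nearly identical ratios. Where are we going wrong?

Most likely the horns are foreshortened, so you're applying tape cutoffs to a different measurement. A tape follows the horn around a three-dimensional spiral, while a photograph flattens it and loses whatever runs towards or away from the camera. The frontal view that shows eye spacing best hides much of the backward sweep, and even a sharp, well-posed still can conceal a tilt that loses more. That makes rams look too young, and a second scorer using the same picture will reproduce the error.

Two other things could contribute. At close range, the eyes are nearer the lens than much of the horn, which inflates your denominator, so use more distant frames if errors cluster in close-ups. Your landmarks may also differ from those used at capture, for example if hair hides the horn base, in which case redefine them to match.

I'd work through it in this order.

1. Divide each ram's photo ratio by his capture ratio, and plot that against horn length, head angle and rough distance. A shortfall that grows with curl or changes with pose indicates foreshortening, one confined to close shots indicates perspective, and a constant one suggests landmarks.
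2. Photograph a measured skull with horns on one of your cameras, at several angles and at about 2, 4 and 8 m. An afternoon will show which views are usable.
3. Accept only one repeatable pose. Compare all of a ram's frames for the squarest example even when the first looks fine, as slight tilt is hard to see without neighbouring frames. No view captures a whole spiral, so derive new cutoffs from those photo ratios in your known-age rams. A single correction factor is unlikely to work, because fuller curls lose more length.
4. Test those cutoffs by leaving out one ram at a time, keeping all his pictures together so that the accuracy isn't flattered.

If the classes still overlap, switch to the standard curl classes scored from side views, checked against the same 34 rams, and merge the oldest classes if brooming blurs them. Setting cameras to bursts at head height gives you many more usable poses. Paired stereo cameras are worthwhile only if you need true lengths.

Rescore the archive afterwards, as your existing figures probably underrepresent older rams. Where you have only one still, use broader classes and state that those ages may still skew young.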